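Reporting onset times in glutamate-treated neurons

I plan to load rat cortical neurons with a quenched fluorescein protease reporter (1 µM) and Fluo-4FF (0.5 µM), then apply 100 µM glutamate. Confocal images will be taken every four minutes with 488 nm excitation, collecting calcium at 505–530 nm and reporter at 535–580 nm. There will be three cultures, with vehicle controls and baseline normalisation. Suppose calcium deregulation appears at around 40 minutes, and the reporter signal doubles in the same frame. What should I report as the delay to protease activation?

Fluo-4FF and fluorescein have almost the same spectrum. Both are excited at 488 nm and peak near 515–520 nm, with a substantial tail across 535–580 nm, so your two channels each see both dyes. Fluo-4FF brightens many times over when calcium deregulates, and the quenched reporter starts dim. At these comparable loading concentrations, calcium alone could readily double the reporter channel, and it would do so in exactly the same frame. Neither vehicle controls nor baseline normalisation removes this, because the extra light appears only when calcium rises.

You should therefore report no delay from these data, including "zero" or "under four minutes". Protease activation could be simultaneous, later or absent.

Apply glutamate to cells loaded with Fluo-4FF alone, at identical settings, to see how much of the doubling it reproduces, and run reporter-only cells to see whether that signal rises by itself. For timing within single cells, switch to a spectrally separate, low-affinity calcium indicator, such as a red one or Fura-FF. If the onsets still coincide, you can report that they fall within one four-minute frame.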